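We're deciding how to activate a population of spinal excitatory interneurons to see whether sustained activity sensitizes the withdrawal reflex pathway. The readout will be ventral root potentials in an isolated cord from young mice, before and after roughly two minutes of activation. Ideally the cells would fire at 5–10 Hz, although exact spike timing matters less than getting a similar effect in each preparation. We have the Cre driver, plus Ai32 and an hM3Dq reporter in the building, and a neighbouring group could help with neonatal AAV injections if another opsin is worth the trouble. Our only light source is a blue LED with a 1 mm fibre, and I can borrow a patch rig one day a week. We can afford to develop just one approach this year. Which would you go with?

I'd go with Ai32, provided a pilot shows your cells can sustain the firing. Your comparison needs activation that stops after two minutes, and hM3Dq effects wash out slowly, so continued firing could masquerade as sensitization. A reporter also gives more consistent expression than injections. With Ai32, dorsal horn interneurons may follow 10 Hz reliably or miss spikes even at 2 Hz. The reasons are unclear, so test yours in the isolated cord with your own LED.

I would develop it in this order:

- Check YFP in the cord and dorsal root ganglia at your recording age. Ai32 also reports transient developmental Cre activity, and expression in afferents or motor neurons would confound the result.
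- Clamp the fibre about 1 mm from the cord over the stimulated segment, on the surface nearest your cells. Start with 5 to 10 ms pulses at roughly 5 to 10 mW/mm², measuring the output each day.
- Use your patch days for cell-attached recordings at the experimental temperature. Check spike probability at 0.1 and 2 Hz, then at 5 Hz through the full two minutes. ChR2 desensitizes, so choose settings that still work at the end, and move to 10 Hz only if the cells keep up.
- Evoke dorsal root test responses every 60 seconds at a fixed submaximal strength, with 15 minutes of stable baseline and at least 30 minutes afterwards. Give one conditioning train per cord.
- Record the ventral root during the train as a check that each preparation gets similar drive. Include illuminated Cre-negative cords and unilluminated time controls.

Another risk is that blue light weakens greatly within a few hundred micrometres. Superficial dorsal horn cells should be accessible, but for deeper ones, hemisect the cord and illuminate the cut face. Expression can also be low in the first postnatal days, so pilot at the oldest age at which your cords stay healthy. If your driver needs tamoxifen, check that this age leaves about three weeks for opsin to accumulate.

Switch to hM3Dq only if that pilot shows you cannot recruit the cells or keep them firing at a useful rate, accepting that you would then be testing prolonged activation. Neonatal AAV is worth the trouble if Ai32 is too weak or labels the wrong cells, but two weeks or so of expression may take you beyond the age for a viable whole cord.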